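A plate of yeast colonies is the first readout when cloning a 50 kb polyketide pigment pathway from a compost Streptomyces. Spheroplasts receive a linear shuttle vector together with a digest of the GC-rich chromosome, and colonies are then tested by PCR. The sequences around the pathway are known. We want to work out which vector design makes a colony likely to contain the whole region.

Colonies arise mainly through capture or vector reclosure. Favouring capture calls for long homology. Eliminating reclosure calls for cutting between pADH1 and URA3, so that rejoining causes death on 5-FOA. Homology placed in that gap is limited to about 130 bp altogether, which can be too little.

Only the cut needs to be there, however. Therefore, build left arm, pADH1, unique cut site, URA3, right arm, using 1 kb arms. Linearize and select on 5-FOA, where capture permits survival by replacing the cassette. Success rates remain uncertain, so confirm clones by PCR.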